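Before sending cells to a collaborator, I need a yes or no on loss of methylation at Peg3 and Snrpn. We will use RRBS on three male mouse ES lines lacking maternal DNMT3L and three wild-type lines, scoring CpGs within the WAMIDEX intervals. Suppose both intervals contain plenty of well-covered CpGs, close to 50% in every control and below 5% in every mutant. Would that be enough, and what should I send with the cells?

Yes, that would be enough, and ordinary interval scoring is the right analysis.

Catalogue boundaries cause trouble in these cells at Zac1 and Grb10, where many hypomethylated CpGs lie between or beyond the listed intervals. A shortage of hits inside can then be mistaken for an intact imprint or poor coverage. Your question is whether Peg3 and Snrpn have lost methylation, and in the case you describe the loss is plainly visible inside both intervals. Nothing outside them could reverse that answer.

Run the usual comparison of three lines against three. Keep CpGs with at least 20 reads in every sample, and call hits at a difference of at least 25 percentage points and q ≤ 0.01. For each interval, tabulate the covered CpGs, the hits and each line's mean methylation. A control value near 50% reflects one methylated parental allele, and a value below 5% shows severe loss of that mark.

Send that table with the WAMIDEX coordinates as listed, and report both imprints as lost.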